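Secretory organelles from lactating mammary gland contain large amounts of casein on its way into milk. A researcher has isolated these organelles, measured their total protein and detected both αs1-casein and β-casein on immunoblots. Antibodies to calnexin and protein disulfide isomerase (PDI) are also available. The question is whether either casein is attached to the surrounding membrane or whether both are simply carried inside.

Start from what a flotation gradient measures:

Floating casein = membrane-bound casein + unextracted contents travelling with membranes.

The last term vanishes only if vesicles open and their casein aggregates disperse. Carbonate at pH 11.2 leaves luminal protein behind, even with saponin, DTT and 1 M KCl. Some of this floats, inflating the total.

Opening calls for saponin, while dispersal calls for conditions that dissociate casein micelles. Therefore, incubate 100 µg of organelle protein for 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. Pellet at 110,000 g for one hour, wash, and float from 60% sucrose beneath 40% and 10% layers (35,000 g, 15 hours).

Soluble PDI reports on the unwanted term, so essentially all of it should be released while calnexin floats. In rat, expect β-casein to clear and some αs1-casein to remain. The advantage over carbonate rests on qualitative rat evidence, so check both markers in your preparation.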